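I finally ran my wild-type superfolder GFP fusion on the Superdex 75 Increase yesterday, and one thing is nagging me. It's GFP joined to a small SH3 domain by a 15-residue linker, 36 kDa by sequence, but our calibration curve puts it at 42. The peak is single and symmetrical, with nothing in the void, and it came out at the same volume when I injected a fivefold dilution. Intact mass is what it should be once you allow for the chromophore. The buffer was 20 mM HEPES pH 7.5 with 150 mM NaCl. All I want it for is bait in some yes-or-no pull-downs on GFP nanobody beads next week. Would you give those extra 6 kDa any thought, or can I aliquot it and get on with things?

Aliquot it and get on with things. An apparent 42 kDa is just what I'd expect from a 36 kDa fusion like yours. Gel filtration reports hydrodynamic size, and two domains on a flexible linker look larger than the compact proteins used for calibration. With the correct intact mass and a symmetrical peak that doesn't move on dilution, you have good evidence of a well-behaved monomer.

Snap-freeze single-use aliquots and keep them at -80°C. Your buffer is fine, with 5 to 10% glycerol if you like. After thawing, spin for ten minutes at top speed in a cold microfuge, since even a little aggregate can raise the background.

For the pull-downs, 5 to 10 µg of bait with about 20 µL of bead slurry is a reasonable start, depending on the beads' capacity. Run GFP alone at the same molar loading as your negative control, and include a known partner if you have one. SH3 interactions are often micromolar and dissociate quickly, so keep the prey concentrated and use three quick, cold washes to avoid turning a real yes into a no.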